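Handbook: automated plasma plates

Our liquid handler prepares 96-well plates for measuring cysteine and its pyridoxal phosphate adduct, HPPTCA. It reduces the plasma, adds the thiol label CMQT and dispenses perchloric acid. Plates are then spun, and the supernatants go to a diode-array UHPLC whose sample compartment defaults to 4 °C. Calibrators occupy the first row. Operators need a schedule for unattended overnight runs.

Acid starts the labelling of HPPTCA by residual CMQT, and the reaction takes about five hours at room temperature. A plate loaded immediately is still reacting, so calibrators read first are too low and inflate the results of later wells. Cysteine looks steady throughout.

1. Seal the acidified plate and program a five-hour pause at room temperature, timed from the last well, so that every well finishes.
2. Keep the plate off cooled positions, and omit neutralization and reagent cleanup, because the reaction needs warmth, acid and excess CMQT.
3. Spin and transfer after the pause. Set the compartment to room temperature, where the derivative lasts at least 48 hours.
4. Measure peak heights at 355 nm against spiked plasma calibrators given the same pause, subtracting their endogenous signal so that the slope reflects added HPPTCA.
5. Before routine use, inject one preparation hourly and the next morning, because the timing comes from a single laboratory. Place all injections on the plateau, and recheck whenever temperature, acidity or reagent excess changes.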